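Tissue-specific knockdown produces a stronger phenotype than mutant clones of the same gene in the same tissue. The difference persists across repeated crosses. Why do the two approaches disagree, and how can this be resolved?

My first suspects are an RNAi off-target effect and perdurance in the clones. Repeating the crosses would reproduce either, so it doesn't tell you which result to trust. These are the causes I'd consider, roughly in order.

- The hairpin may hit another gene. Test a second, nonoverlapping hairpin and rescue with an RNAi-resistant transgene, keeping the number of UAS constructs equal. If it is a VDRC KK line, check for the 40D insertion, which can cause phenotypes through ectopic tiptop expression.

- Clones may retain RNA and protein from their heterozygous parent cell, whereas the driver may have been active much earlier. Induce clones earlier or enlarge them in a Minute background, and stain for the protein if you can.

- Wild-type neighbors may rescue the clones, especially if the product is secreted. Look for a stronger phenotype in the centers of large clones.

- The most affected mutant cells may die or be outcompeted, leaving mild survivors. Compare clone number and size with twin spots, and stain for cleaved Dcp-1.

- The allele may not be null, or may spare an isoform. Check the lesion and try an independent null.

- The driver may act in other cells or tissues, or cause defects itself. Check its expression and run it with a control hairpin at the same temperature. Gal4 too weak to give visible GFP can still drive RNAi, as c587 may in ovarian cap cells, so also compare target protein in GFP-negative neighbors with the same cells in controls.

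The quickest way to separate these is to express the hairpin in flip-out clones, matched to the mutant clones for size and timing, while testing the second hairpin with your original driver. If the RNAi clones are also mild, mosaicism, timing or the driver is the likely explanation. If they stay severe, express the hairpin in null clones using MARCM. With the protein confirmed absent, any added defect is off-target.

Should that remain ambiguous, remove the gene throughout the tissue by tissue-specific CRISPR, or EGUF/hid in the eye. Until a second reagent or rescue supports the stronger phenotype, base your conclusions on what both methods show.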